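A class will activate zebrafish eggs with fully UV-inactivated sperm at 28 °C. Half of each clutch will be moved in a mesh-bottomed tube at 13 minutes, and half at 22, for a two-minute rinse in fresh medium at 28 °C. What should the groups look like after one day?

Model answer: Treating embryos at fixed times during a rapid developmental sequence raises the possibility that some stages will suffer more than others. That happens in genome doubling at 42 °C. For unknown reasons, heat is best tolerated at about 18 minutes, in the brief gap between pronuclear fusion and prophase, and worse at 13 or 22, although those shocks also double the genome.

That difference requires a shock, however, and this rinse is at the holding temperature. Nothing blocks cleavage or imposes heat stress. Both groups should divide on schedule and become similar haploids, with 25 chromosomes and the characteristic short bodies. The class can rinse at the planned times and score as usual.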